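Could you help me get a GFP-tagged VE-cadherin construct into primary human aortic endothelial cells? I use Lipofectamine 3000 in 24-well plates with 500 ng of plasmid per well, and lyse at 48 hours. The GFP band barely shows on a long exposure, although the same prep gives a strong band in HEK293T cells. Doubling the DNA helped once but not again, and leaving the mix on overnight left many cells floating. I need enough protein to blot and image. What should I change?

Use less DNA and inhibit the kinases TBK1 and IKKε for the first day. Delivery is probably only part of your problem. Cytosolic plasmid can activate cGAS–STING and these kinases, and the resulting interferon response suppresses the transgene. Extra DNA supplies more of that trigger. The inhibitor MRT67307 should give you roughly four to five times more protein, even in complete growth medium.

1. Seed about 40,000 cells per well to reach 80–90% confluence the next day.
2. Use 2.5 µg DNA per million cells, which is 100 ng per well. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM. Combine with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait 10 minutes.
3. Add MRT67307 to 5 µM final, then immediately add the complexes.
4. After 4 hours, or sooner if the cells look stressed, rinse and add fresh medium **with 5 µM MRT67307 again**. Pretreatment or those first hours alone will not work. The drug also won't protect against overnight complexes.
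5. At about 24 hours, wash and change to inhibitor-free medium. Longer treatment adds nothing.
6. Lyse or fix at about 48 hours. Expression lasts through the washout day.

For each new donor, titrate the inhibitor from zero to 5 µM at 100 and 200 ng DNA, and keep the lowest doses that give enough protein in healthy cells. Blot against an inhibitor-free transfection. Count green cells and check survival too, because the evidence comes mostly from bulk blots, which reveal neither.

Give empty-vector wells identical DNA and drug exposure, and confirm that the fusion reaches junctions and responds normally to thrombin. If you later study inflammation, autophagy or metabolism, verify that signaling has recovered or use another method, since both plasmid and drug disturb innate immune pathways.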